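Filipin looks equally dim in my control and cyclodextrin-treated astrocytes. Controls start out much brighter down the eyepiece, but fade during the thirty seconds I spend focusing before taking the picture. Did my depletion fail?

Probably not. Controls starting out brighter is what you'd expect from successful depletion. Filipin bleaches within seconds under UV, so thirty seconds of focusing can bring both groups down to background and erase the difference.

The fix is to make the photograph the first UV exposure each field gets:

- Find and focus cells using phase contrast or a far-red counterstain. Avoid DAPI and Hoechst, which share filipin's channel.
- Set the exposure on a spare control field, then keep it identical for every sample.
- Cut the excitation to around 10 to 25%, using 2 × 2 binning if you need more signal.
- Close the shutter, move well beyond the illuminated area, and take one image per fresh field.

Your existing slides may still work if they're fresh and have been kept dark. Otherwise, stain new paraformaldehyde-fixed cells with 50 µg/mL filipin for an hour in the dark, without detergent, and image that day. Use a fresh aliquot, since the stock degrades readily.

Compare background-subtracted intensity per cell across about ten fields per coverslip, with an unstained coverslip to show autofluorescence. If bleaching remains unmanageable, an Amplex Red cholesterol assay normalised to protein will give you the number. I'd only change the cyclodextrin treatment if fresh fields and that assay both show no drop.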